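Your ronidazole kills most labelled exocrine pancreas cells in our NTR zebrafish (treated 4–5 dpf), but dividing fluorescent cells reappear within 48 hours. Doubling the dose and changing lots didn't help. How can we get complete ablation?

My best bet is that you are treating too early. The exocrine pancreas proliferates rapidly until about 7 dpf, and an acinar promoter such as ela3l misses immature cells, which probably switch on the transgene after washout. No dose will kill cells that lack NTR.

Try your original dose (typically 2 to 5 mM) from 7 to 9 dpf, refreshed daily in the dark. Pilot this, as ronidazole may need a different exposure time. Include treated NTR-negative siblings to check toxicity, and check that your animal approval covers treatment beyond 5 dpf.

Judge completeness 2 to 4 days after washout, giving EdU for the preceding 48 hours. Fluorescent, EdU-positive cells should be nearly absent. Score intact, nucleated cells, since fluorescent debris lingers.

The other likely source is weakly expressing acinar cells that survive and expand, especially if your line is variegated. To tell them apart, take confocal stacks of the same larvae at 0, 24 and 48 hours after washout, with the gain high enough to show dim cells. Stain siblings for carboxypeptidase A and the fluorophore. Persistent double-positive cells suggest incomplete killing, whereas carboxypeptidase A alone can mark progenitors. If you have an acinar Kaede line, convert it before treatment, as survivors will retain red while new cells will be only green.

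- If new cells still appear quickly, start later. If you must start early, treat from 4 through 9 dpf so that they die as they begin expressing NTR, or try 24 hour pulses separated by a day of recovery.
- If dim cells survive, select uniformly bright larvae and breed from their parents. NTR2.0 is the longer-term fix, as it needs roughly a hundredfold less metronidazole, although it won't help where the transgene is silent.
- If you need to remove the source, a ptf1a driver should reach more progenitors. It also expresses in the retina and hindbrain, so you may need an intersectional approach.

Even after late treatment, expect regrowth from about six days after washout, probably from a few ptf1a-positive, ela3l-negative cells. If you are studying that regeneration, avoid early treatment, as even a small dividing remnant can mask it. If you need lasting absence, ptf1a loss of function prevents the exocrine pancreas from forming, at the cost of neural defects.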